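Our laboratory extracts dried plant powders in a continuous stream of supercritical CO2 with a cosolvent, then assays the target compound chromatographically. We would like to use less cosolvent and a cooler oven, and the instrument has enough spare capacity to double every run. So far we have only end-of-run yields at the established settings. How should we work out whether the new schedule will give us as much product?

First find out where yield levels off under the proposed settings. Simply scaling up the time assumes a fixed extractable amount, yet a weaker fluid may plateau lower. It may instead keep climbing and almost close the gap. Published findings vary, so your own material must decide.

1. Calibrate the assay, including at low concentrations, and take timed fractions under both settings for at least double the normal duration.
2. Plot cumulative yield per gram against F = flow × time / plant mass. Do not rescale curves to their endpoints, which conceals different plateaus.
3. Fit Y = A × (1 − exp(−kF)) separately to each, sharing the plateau A only if they converge.
4. Multiply the new-to-old yield ratio at equal time by the new condition's own gain from running longer. Doubling adds only about a tenth once that curve is flat, but can add far more while it is rising.

If the plateau is too low, vary cosolvent and temperature together, since their effects interact. Choose a high plateau and stop when the curve flattens.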